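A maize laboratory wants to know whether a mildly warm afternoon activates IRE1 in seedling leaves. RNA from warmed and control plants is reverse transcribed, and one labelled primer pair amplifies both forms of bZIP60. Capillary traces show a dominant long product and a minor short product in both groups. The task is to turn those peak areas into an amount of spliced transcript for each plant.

The short peak has two possible sources. One is RNA that IRE1 spliced. The other is unspliced template that yields a spliced-size product during PCR, probably through the double hairpin. Counting the entire peak credits both to IRE1, which matters little after strong induction but can create the whole result near baseline. The artifact is known in Arabidopsis, and its size in maize needs measuring.

Let p be the true spliced fraction, and let b be the fraction of unspliced template that appears at the short position. With molar signals S and U, the observed fraction is f = S / (S + U). A third, slower peak is probably heteroduplex containing one strand of each form, so add half to each. Then

f = p + b(1 − p).

Finding b requires template for which p = 0. Genomic DNA qualifies, whereas water and clean no-RT controls supply no template at all. Amplify genomic replicates at roughly the samples' unspliced input, with the same primers, polymerase and cycling, on the same capillary run. Their spliced-size fraction is b, and rearranging gives

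percent spliced = 100 × (f − b) / (1 − b).

This assumes that both signals are proportional to input, so check with template dilutions. If U plateaus wherever S is detectable, the denominator is too small and the percentage too large. S must then be calibrated alone. Serially dilute in vitro transcribed spliced RNA, beginning with about 1 to 1,000 copies, treat it like the samples, and fit area against copies where linear. Multiply interpolated copies N by cDNA dilution D, divide by micrograms of RNA m, and remove the genomic background B, expressed on that scale:

spliced copies per microgram = N × D / m − B.

Because background varies, set the detection threshold three standard deviations above its mean. DTT-treated leaves should exceed it. IRE1-deficient cDNA, if available, should correct to about zero and also checks reverse transcription. Anything under the threshold is undetected above background, although lower activity remains possible.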